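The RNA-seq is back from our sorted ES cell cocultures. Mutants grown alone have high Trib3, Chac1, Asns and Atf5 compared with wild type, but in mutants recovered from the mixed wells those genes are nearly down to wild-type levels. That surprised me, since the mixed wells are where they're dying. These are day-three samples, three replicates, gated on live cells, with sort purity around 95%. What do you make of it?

Those four genes are ATF4 targets, so the mutants appear to run an integrated stress response alone and lose it beside wild-type cells. That response often helps cells cope with mitochondrial dysfunction, and my leading hypothesis is that the neighbours switch off something the mutants need to survive. The likely route is increased proline uptake by the mutants, which represses ATF4. This may not hold for every line or lab, so check it in yours.

The main alternative is survivor bias. By day three, the most stressed mutants may have died or fallen outside your live gate, leaving cells that always had low expression or, if they're heteroplasmic, a lower mutation load. It's also possible that neighbours relieve the metabolic stress while killing by another route. Five percent wild-type contamination can't explain a nearly complete drop unless those cells contain far more RNA, which you can check from genotype-specific reads.

First, look at the wider ATF4 programme, including Ddit3, Sesn2, Mthfd2 and Slc7a5, along with p53 targets, differentiation markers and mtDNA variant fractions. Confirm that the monocultures went through the same dissociation and sort, as handling can alter these genes.

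The most useful next experiment is a time course starting before appreciable death, roughly at 24, 36, 48 and 72 hours. Stain fixed wells for ATF4 and cleaved caspase-3, with a genotype marker and matched total densities. Keep density low and feed daily, since crowding may deplete proline and mask the effect. If ATF4 falls across the mutant population before cells are lost, that favours suppression. If the high cells disappear only as death begins, selection is more likely. Repeating this with a pan-caspase inhibitor helps separate them, provided it blocks the loss.

Then test whether the response is protective. Give cocultures proline-free medium for 48 hours from day one. If proline is the route, mutant ATF4 and survival should recover, and adding back 0.1 to 0.2 mM should restore elimination. Give mutants alone about 200 nM ISRIB, and try sustaining the response in cocultures with a halofuginone titration around 20 nM or, more cleanly, inducible ATF4 in the mutants only. Include wild-type controls and verify that the target genes respond. Death with ISRIB and rescue in coculture would make a strong case, whereas better survival with ISRIB would point towards a harmful response and survivor bias.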